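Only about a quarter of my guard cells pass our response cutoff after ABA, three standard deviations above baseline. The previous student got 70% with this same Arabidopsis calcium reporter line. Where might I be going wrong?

Check your baseline first, because noise, drift or spontaneous transients all inflate the standard deviation and can push the cutoff above real responses. The quickest test is to run the previous student's raw recordings through your analysis. If you get about 25%, compare baseline windows, smoothing, background subtraction and exclusions, especially whether they dropped spontaneously active cells.

If you get 70%, compare the traces. Noisier baselines in yours call for more signal or binning, drifting ones for less light or firmer mounting, and spiky ones for longer recovery and gentler flow. If your reporter is nuclear, even 20 µM CaCl₂ in the buffer can cause such spikes, so try opening the stomata in full buffer and recording without added calcium.

If your baselines match but the peaks are smaller, suspect the tissue. Use well-watered plants aged four to five weeks, give peels two to three hours in the light, and confirm that the stomata are open. Match the student's buffer, particularly calcium and potassium, along with growth humidity and time of day.

Then check the ABA. Make fresh stock, confirm that you use the same isomer and dose (10 µM is typical), time its arrival with dye and record for at least 20 minutes. An aperture assay alongside will show whether it works.

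Finish each run with 10 mM CaCl₂. If even that gives little signal, suspect damaged cells or, if they are dim, reporter silencing, and try earlier seed. Keep the cutoff, and include solvent controls to see how many cells pass without ABA.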